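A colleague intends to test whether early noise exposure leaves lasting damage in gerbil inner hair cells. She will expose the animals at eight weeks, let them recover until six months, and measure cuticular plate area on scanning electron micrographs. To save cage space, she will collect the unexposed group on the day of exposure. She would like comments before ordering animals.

Keep some unexposed gerbils until six months, or age and noise will be inseparable. Wild-type mice in one FVB/NJ colony develop large, knobbed plates by four months, for reasons still unclear, and area on scanning micrographs cannot tell these from diap3-related swelling. Gerbils may or may not change similarly, so check by scoring young and old unexposed ears blind under identical criteria.

Record bundle fusion apart from plate enlargement. Should many older control plates qualify as damaged, require a finding other than enlargement before holding the noise responsible.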